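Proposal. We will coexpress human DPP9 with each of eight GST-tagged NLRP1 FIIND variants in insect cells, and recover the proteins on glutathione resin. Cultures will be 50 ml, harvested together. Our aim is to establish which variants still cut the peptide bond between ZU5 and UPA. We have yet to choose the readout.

Review. Cleavage is an early event, and early events overstate success when the goal lies further on. Here, cut FIIND can stay assembled, releasing too little UPA for the ternary DPP9 complex despite a good pull-down. Results differ across groups, so a project needing that complex should compare SEC–MALS masses with and without separately expressed UPA.

Your question, though, stops at the peptide bond. The subdomains may well cling together, but SDS and heat will separate them if that bond is cut. Use ordinary SDS–PAGE, with wild-type and uncleavable controls, and score the fragments against the full-length band. No additional construct is needed.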